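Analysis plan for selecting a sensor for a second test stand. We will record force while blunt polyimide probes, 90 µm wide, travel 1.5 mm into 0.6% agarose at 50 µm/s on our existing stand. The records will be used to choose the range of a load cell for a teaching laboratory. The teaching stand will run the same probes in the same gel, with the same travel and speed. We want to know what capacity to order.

Capacity will be based directly on measured peak force.

We considered whether the analysis also needs crack imaging. That need arises when a climbing force is to be explained. In short agarose insertions, blunt polyimide tips open conical cracks and penetrate less, at up to about tenfold the force of sharp, thin tips, so attributing the climb simply to more buried shaft is misleading. Because friction can also matter and laboratories report differing results, such an explanation requires local images and withdrawal or lubrication tests.

Here the teaching stand repeats our probe, gel, depth and speed, and only the size of the load matters. The sensor must carry that load whatever produces it. We will therefore proceed as follows.

1. We will verify the existing sensor's calibration and zero it with the probe clear of the gel.
2. We will record complete insertions and withdrawals in fresh gel, covering several probes and gel batches to capture ordinary variation.
3. We will inspect each trace for sensor saturation and repeat any clipped run on a higher range. Valid high readings will be retained.
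4. We will extract the greatest compression and greatest tension from each run and report their spread.
5. We will take the largest magnitude as the working peak. With our chosen safety factor of two, the required capacity is twice the working peak plus any holder weight carried along the sensing axis.
6. We will confirm that each candidate cell reads in both directions, has noise well below the smallest force students must resolve, and has overload protection suitable for routine handling.

No dye runs or changes of tip are required for this purchase. We will order the lowest-capacity cell that satisfies steps 5 and 6.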